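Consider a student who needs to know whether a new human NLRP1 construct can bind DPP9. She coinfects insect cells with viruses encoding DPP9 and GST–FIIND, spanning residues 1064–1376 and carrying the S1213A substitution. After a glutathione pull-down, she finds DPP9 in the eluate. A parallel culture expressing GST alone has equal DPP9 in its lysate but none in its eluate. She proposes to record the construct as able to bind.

The S1213A substitution removes the serine needed for autocleavage. This construct cannot generate free UPA, so the question concerns only binary binding, which uncleavable FIIND retains. The student's pull-down is the right test, and her reading is sound.

Trouble arises when someone expects cleavable FIIND to furnish the extra UPA of the ternary complex. The cleaved halves remain tightly associated, and UPA must be expressed separately, usually as a SUMO fusion. Otherwise, an apparently successful purification yields mostly bare DPP9 dimer in SEC–MALS. Here, nothing depends on UPA release, and a third virus is unnecessary.

She should therefore finish in the ordinary way. She runs matched inputs and eluates together, confirms that both baits were captured, and reports that DPP9 associates with the FIIND fusion but not with GST. Washes should be brief and identical, since the partners exchange quickly. Experience with these proteins varies among groups, which makes a repeat from a fresh infection a sensible check. She can then enter the construct in her records as binding DPP9.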